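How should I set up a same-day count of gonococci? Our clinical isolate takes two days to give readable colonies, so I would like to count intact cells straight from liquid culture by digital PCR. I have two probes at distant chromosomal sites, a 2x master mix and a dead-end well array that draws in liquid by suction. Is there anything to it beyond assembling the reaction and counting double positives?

A count from an ordinary premixed reaction could show too few cells and too much free DNA. Master mix can break gonococci open before they reach the wells, separating the two targets, and fast pipetting does not guarantee protection. Draw in the cells by themselves, diluted in Graver-Wade medium, to about a fifth of the array's capacity. Next draw in PCR mix concentrated enough to finish near 1x, and then oil. Cells lysed inside their wells still read double positive. The gain over very fast premixing is uncertain, so try both on one culture.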